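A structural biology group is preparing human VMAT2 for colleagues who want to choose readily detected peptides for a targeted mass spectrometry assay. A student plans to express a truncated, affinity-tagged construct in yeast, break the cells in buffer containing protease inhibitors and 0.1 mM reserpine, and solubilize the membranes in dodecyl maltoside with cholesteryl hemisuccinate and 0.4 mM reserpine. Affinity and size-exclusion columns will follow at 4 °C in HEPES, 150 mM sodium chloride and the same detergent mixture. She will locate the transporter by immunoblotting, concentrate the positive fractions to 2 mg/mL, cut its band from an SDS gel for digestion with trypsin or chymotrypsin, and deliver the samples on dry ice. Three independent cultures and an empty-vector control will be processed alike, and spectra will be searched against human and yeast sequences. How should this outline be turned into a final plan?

The recipients need enough VMAT2 polypeptide to digest, which is a much easier requirement than a folded transporter. Reserpine is present during extraction but absent from the columns, so its free concentration will fall and some stabilization may be lost. That could matter for a structure, but this sample ends up denatured in SDS. Even complete ligand loss would leave its sequence unchanged, and cold buffers containing detergent and cholesteryl hemisuccinate should keep enough soluble. Adding reserpine throughout would probably buy little.

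Modest expression is similarly tolerable, because a few micrograms in a band will support digestion. Concentrating to 2 mg/mL may also concentrate detergent, but electrophoresis and gel washing should remove most of it, along with salt and protease inhibitors. Yeast proteins may share the band, although the combined database search and empty-vector control should prevent their peptides from being mistaken for VMAT2.

Usable cleavage sites are likelier to be scarce than protein. The membrane helices contain few lysines and arginines, and their long hydrophobic fragments may stay in the gel. Chymotrypsin already offers an alternative, and a targeted assay needs only a few good peptides, so patchy coverage is acceptable. The construct cannot supply peptides from deleted regions, and tag junctions or sites modified in human cells would make poor assay targets. Those limits belong to the colleagues' ordinary peptide selection and do not call for a different purification.

The outline should go ahead with its buffers, cultures and controls unchanged. The one handling detail worth writing in is to incubate samples in SDS loading buffer at room temperature for about 20 minutes instead of boiling them, since heat risks aggregating this very hydrophobic protein and keeping it out of the band she needs to cut.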